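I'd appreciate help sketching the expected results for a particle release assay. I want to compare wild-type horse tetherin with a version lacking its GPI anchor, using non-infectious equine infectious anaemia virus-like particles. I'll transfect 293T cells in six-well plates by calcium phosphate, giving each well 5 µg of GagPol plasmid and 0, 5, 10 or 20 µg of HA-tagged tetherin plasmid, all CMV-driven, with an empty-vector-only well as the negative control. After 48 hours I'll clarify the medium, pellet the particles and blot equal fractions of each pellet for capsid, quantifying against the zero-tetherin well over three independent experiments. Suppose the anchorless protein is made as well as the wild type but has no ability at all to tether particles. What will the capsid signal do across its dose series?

If tethering were the only thing changing, your anchorless series would be flat. As described, though, total DNA rises from 5 to 25 µg per well, with no empty vector making up the difference. Calcium phosphate precipitates are sensitive to DNA concentration, and 25 µg is several times a usual six-well load, so delivery and cell health are likely to suffer.

You are also adding up to a fourfold excess of a second CMV-driven construct, which competes with GagPol for transcription and translation capacity. Your zero-tetherin reference bears neither burden, and blotting only pellets cannot distinguish less Gag made from less Gag released. At these doses, the effects could plausibly be severalfold.

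I would therefore sketch capsid falling with dose even for the inactive mutant, perhaps little at 5 µg but clearly by 20 µg, with wild type falling more steeply. That would falsely suggest residual tethering. Use much less tetherin plasmid, and hold total DNA constant at a few micrograms with a matched CMV vector. Blot the lysates for Gag too, and express release as pellet capsid over total Gag in cells plus pellet. On that measure, the anchorless series should be approximately flat.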